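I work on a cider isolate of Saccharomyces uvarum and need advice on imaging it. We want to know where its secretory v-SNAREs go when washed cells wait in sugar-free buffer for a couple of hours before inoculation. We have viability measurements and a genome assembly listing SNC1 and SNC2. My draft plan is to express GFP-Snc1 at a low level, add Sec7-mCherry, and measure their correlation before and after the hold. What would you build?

Build matched reporters for both paralogs before committing to either. In acetate-starved S. cerevisiae, low-level GFP-Snc1 becomes a haze in almost all cells, while GFP-Snc2 clearly marks a few enlarged trans-Golgi compartments. If your yeast behaves similarly, Snc1 alone would falsely suggest that those compartments had vanished. The cause is unknown, and the pattern may not carry over to your species or buffer, so test it directly.

1. In separate strains, place one GFP at each gene's N-terminus, using its own locus and the SED5 promoter. This only approximates native expression.
2. Fuse three mCherry copies to the C-terminus of Drs2 in both. Starvation can strip peripheral proteins from the Golgi, so an integral protein is the safer reference. Use Sec7 only after validating it in your buffer.
3. Image growing cells, then sample early and late in the hold.
4. Determine the fraction with foci in each channel before calculating correlations, which say little about compartments when one signal is diffuse.

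Continue with whichever paralog remains clearly localized, and report how both behaved.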